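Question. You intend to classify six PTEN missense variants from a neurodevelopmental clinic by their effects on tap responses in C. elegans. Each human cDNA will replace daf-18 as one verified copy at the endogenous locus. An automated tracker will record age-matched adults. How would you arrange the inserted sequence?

Model answer. Unequal copy number, the familiar objection to transgene comparisons, is excluded by having one copy at one site. What remains open is whether that copy will do anything. A coding sequence moved into another organism depends on its new surroundings for expression, and even the corresponding gene's own surroundings may not serve.

With only the daf-18 promoter and 3′ UTR around it, normal PTEN is transcribed yet fails to correct tap responses, conceivably because protein is scarce. All six variants could then appear inactive, including benign ones.

The protein can function from one copy, given the right construct. I would follow the native promoter with GFP::T2A, in-frame PTEN and its stop codon, and the unc-54 3′ UTR, and leave the selection cassette behind them. These features work together, and which of them matters is unknown. After establishing that reference PTEN clearly outperforms a matched null, with wild type tested the same day, I would build the six variants and inactive G129E identically and score each against the humanized reference.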